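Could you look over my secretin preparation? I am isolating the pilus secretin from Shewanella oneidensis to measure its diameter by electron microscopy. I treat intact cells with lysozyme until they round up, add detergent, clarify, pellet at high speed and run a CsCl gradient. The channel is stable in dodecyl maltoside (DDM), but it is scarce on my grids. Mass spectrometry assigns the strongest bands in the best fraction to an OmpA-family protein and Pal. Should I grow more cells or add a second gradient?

Before doing either, move the lysozyme treatment to after the first high-speed spin. Both contaminants bind peptidoglycan, and cells can round up while much of their wall remains. Surviving fragments probably gather these proteins into particles that travel with your secretin, so more cells or another gradient would give you the same mixture. Extraction and pelleting leave the wall exposed and concentrated for digestion.

1. Lyse washed cells on ice for 45 minutes in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂ and 1% DDM, with nuclease and protease inhibitors.
2. Clarify at 10,000 × g for 25 minutes at 4 °C.
3. Spin the supernatant at about 140,000 × g for 40 minutes at 12 °C.
4. Resuspend the pellet thoroughly in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Incubate at 37 °C for 15 minutes. This is the key change.
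5. Repeat the high-speed spin and keep the pellet. The freed contaminants should stay in the supernatant.
6. Resuspend in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Add CsCl to 30% (w/v) and spin at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
7. Dilute each fraction in buffer with 500 mM NaCl and 0.5% DDM, then pellet and resuspend it to remove the CsCl.

Check the fractions by SDS-PAGE, negative staining and mass spectrometry. Secretin should dominate, and the rings should be missing from a deletion mutant if you have one. Compare detergents before interpreting any stacked particles.

The evidence for this order is limited and the mechanism is inferred, so split your next harvest and try both orders. If the secretin degrades, digest for longer at a lower temperature.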